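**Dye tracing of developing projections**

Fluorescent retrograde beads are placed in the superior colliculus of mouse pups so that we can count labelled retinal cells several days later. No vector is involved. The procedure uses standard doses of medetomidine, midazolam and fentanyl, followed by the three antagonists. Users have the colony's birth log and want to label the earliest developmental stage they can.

Schedule tracing for 48-72 hours after birth.

1. Count from the latest possible delivery time, because this anaesthetic is likely to kill younger pups whatever is injected.
2. Obtain approval for different anaesthesia if earlier stages are essential, since dose reduction is not known to protect them.
3. Watch breathing, colour and feeding for a full 24 hours, night included, because death can come 12-24 hours after an ordinary awakening.
4. Begin with a few animals alongside untreated littermates, as the age limit is approximate and the supporting evidence is slim.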